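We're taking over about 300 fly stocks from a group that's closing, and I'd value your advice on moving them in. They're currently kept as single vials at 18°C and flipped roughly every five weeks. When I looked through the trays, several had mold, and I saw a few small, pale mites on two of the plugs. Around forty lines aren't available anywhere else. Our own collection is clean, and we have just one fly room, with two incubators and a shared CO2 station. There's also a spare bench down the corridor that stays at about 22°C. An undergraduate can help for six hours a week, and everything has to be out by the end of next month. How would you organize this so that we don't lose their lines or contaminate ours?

I'd treat all 300 stocks as infested and quarantine them on the corridor bench, with nothing entering your fly room or incubators. Only the move has to meet the deadline, so cleaning can run beyond it. First, get the stock records and drop anything you won't use or can cheaply reorder.

Start with the forty unique lines, making two or three copies of each and keeping one in a separate box. Use tight cellulose acetate plugs, stand the trays on mite paper or in soapy water moats, and wipe down with 70% ethanol after each session. Tap flies across without CO2, use dedicated tools, and do this work last in the day, with no return to the fly room.

Transfer adults to fresh food every two or three days, three times over, and raise the stock from the last vial. This leaves most mites, their eggs and mold behind. Keep the earlier vials in a separate dirty box until you see larvae in the new one, then bag and freeze them. For stubborn cases, collect embryos, dechorionate for two to three minutes in 50% household bleach, rinse and put them on fresh food. Expand weak lines before attempting either treatment.

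Have the undergraduate take the replaceable stocks in batches of about fifty while you handle the unique ones. Everything needs one fresh flip on arrival, oldest vials first, and then flipping about every three weeks, because five is too long at 22°C and old cultures breed mites. Warn whoever makes your food now.

Admit a line only after two generations without mites, checking the plug and the walls around the pupae for mites and eggs under a scope outside the fly room. Vials three to four weeks old are the most revealing. Check markers against the listed genotype at the same time, and monitor your own oldest vials for a few months. Once the unique lines are clean, send backups to another lab or offer them to a stock center.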